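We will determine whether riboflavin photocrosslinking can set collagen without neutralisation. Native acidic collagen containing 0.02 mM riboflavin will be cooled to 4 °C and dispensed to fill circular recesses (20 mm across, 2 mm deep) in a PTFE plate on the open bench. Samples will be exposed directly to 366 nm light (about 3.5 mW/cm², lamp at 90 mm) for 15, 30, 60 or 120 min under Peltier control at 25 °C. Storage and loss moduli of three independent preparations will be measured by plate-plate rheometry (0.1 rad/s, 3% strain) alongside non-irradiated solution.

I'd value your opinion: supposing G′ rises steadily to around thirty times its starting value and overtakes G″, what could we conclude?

You could conclude that irradiation sets this riboflavin-containing collagen into a gel without neutralisation, provided the non-irradiated solution stays liquid-like. G′ exceeding G″ at only 0.1 rad/s indicates a network that bears stress over long times, and its growth with exposure fits accumulating photocrosslinks.

The open wells make evaporation worth estimating. Each holds about 0.63 mL, and ordinary room air might remove roughly 10–20% in two hours. Even if G′ scaled with the square or cube of concentration, that would at most about double it. A thirtyfold rise from drying would require losing around two-thirds of the water or more, leaving a visibly shrunken layer. Drying may slightly inflate the later moduli, but it cannot account for the result.

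Acidic conditions suppress ordinary fibril assembly, and this weak illumination under Peltier control keeps the collagen below its denaturation temperature. Photocrosslinking is therefore the sound interpretation, and the exposures on either side of the crossover bracket the practical setting time.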